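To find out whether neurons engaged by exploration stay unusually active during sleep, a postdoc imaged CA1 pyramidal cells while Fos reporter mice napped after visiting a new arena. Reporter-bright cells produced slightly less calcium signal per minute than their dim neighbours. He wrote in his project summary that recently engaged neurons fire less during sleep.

That decrease is ambiguous. Fos-induced CA1 cells produce less fluorescence per spike in slices, so his bright cells could be firing less, equally or more. Evidence for this is thin, and he should check his own preparation. He can image triggered spikes in patched bright and dim neighbours, then calculate g, the bright-to-dim ratio of integrated ΔF/F per spike. Provided responses are roughly linear, dividing the bright-to-dim ratio of integrated ΔF/F per second during sleep by g estimates relative firing. Only a signal ratio convincingly below g supports his claim.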